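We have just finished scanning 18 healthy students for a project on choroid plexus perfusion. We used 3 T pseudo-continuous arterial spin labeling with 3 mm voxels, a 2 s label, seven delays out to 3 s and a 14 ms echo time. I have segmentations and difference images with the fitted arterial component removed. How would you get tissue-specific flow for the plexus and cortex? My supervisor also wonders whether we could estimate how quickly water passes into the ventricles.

Give cerebrospinal fluid (CSF) its own regressor, because it holds label that otherwise inflates plexus signal by around 30% and cortical signal by around 10%. With the plexus labeled gray, build a 25×3 matrix of gray, white and CSF fractions for each 5×5 kernel. Solve against each delay's difference values, then fit kinetics to the gray estimates. Validation remains limited, so inspect a two-column fit alongside it.

Tell your supervisor that the CSF estimate retains arterial signal despite your subtraction. Water transfer needs another acquisition, with echoes near 1.3–1.8 s.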